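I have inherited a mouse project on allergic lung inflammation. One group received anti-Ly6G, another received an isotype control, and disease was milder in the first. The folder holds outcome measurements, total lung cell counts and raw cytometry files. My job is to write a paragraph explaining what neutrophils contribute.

A difference like this arises from everything the antibody removes, and in type 2 inflammation that can include Ly6G-bearing eosinophils. I can't assume how many, since models differ. So I'll first calculate eosinophils per lung in each group, identifying them without Ly6G. If they held steady, I can argue for neutrophils. If they declined, I need an anti-CCR3 arm, with its own control, that clears eosinophils at least as well and leaves neutrophils alone. Unchanged disease there would support neutrophils, whereas milder disease would leave their contribution unresolved.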